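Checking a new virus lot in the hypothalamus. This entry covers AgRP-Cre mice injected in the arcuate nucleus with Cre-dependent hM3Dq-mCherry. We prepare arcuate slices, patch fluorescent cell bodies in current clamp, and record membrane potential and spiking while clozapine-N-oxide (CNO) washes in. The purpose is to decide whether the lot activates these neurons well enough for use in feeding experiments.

1. Identify what is being activated. On terminals, hM3Dq can suppress transmission, by around a third at rat ventromedial prefrontal inputs to amygdala. Findings are limited and vary between labs, so terminal experiments need their own evoked-current check. This assay concerns cell bodies, so proceed normally.
2. Record five stable minutes before adding CNO, because drift can mimic a response.
3. Repeat in receptor-free cells to exclude effects of the drug alone.
4. Accept the lot if only expressing cells consistently depolarize or fire faster, since that demonstrates excitation.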